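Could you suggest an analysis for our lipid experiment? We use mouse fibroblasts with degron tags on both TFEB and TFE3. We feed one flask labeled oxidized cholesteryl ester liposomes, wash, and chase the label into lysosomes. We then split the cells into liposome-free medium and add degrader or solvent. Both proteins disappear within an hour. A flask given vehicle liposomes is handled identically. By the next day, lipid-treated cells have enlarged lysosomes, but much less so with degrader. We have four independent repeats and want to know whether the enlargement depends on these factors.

Compare the lipid effect with and without degrader directly, at the dose you already used. For each repeat, calculate this from lysosome area:

D = (lipid − vehicle) with degrader − (lipid − vehicle) with solvent.

That comparison can mislead when cells lack TFEB and TFE3 during feeding. Double-knockout fibroblasts may take in less dextran and liposomal cholesterol even in full medium, so they can seem protected when little lipid arrived. Not every lab finds this, and anyone using permanent knockouts should measure uptake and, if it differs, choose doses that equalize load. Your cells took up their cargo in one flask with both proteins present. The two arms began with the same load, so you need no separate dose calibration.

Proceed as follows.

1. Code the image files so that whoever analyzes them cannot see the condition.
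2. Segment lysosomes with one set of rules for all four groups, and exclude dead cells by criteria fixed in advance.
3. Average lysosome area within each cell, then across cells for each condition and repeat. Your sample size is four, however many cells you imaged.
4. Calculate D for each repeat. Report its mean and 95% confidence interval, which for four repeats is the mean ± 3.18 × SD/2. Plot the individual values too.
5. Show the usual degron controls: both proteins stay depleted, cells remain viable, and degrader does not alter lysosome size in untagged cells.
6. Check that lipid sends the factors into the nucleus and induces targets such as Gpnmb in the solvent arm. If neither happens, be more cautious about saying that they relay a lipid signal.

A clearly negative D, with those controls in order, supports the conclusion that TFEB and TFE3, as a pair, contribute to enlargement after the lipid has entered the cell.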